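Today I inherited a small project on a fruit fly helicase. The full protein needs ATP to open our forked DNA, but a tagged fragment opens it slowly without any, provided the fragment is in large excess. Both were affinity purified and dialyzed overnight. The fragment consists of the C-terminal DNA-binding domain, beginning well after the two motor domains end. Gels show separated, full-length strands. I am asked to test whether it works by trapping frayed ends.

Most people would start by measuring single-strand binding, and I will too. I would hold off if this were a motor core, because those can apparently carry enough nucleotide through purification to unwind DNA. Then I would compare A260/A280, extend dialysis and retest with and without ATP. But this fragment lacks the ATPase site altogether, so it has no motor to fuel. I will titrate it against single-stranded and duplex DNA, then try competing away the opening with an unrelated oligonucleotide. A preference for single strands, with opening that tracks binding, would support passive melting.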